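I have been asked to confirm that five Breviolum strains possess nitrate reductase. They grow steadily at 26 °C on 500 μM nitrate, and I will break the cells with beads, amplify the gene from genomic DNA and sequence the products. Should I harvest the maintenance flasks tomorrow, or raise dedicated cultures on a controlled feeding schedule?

I'd be seeking evidence of an enzyme in cells with a constant supply of its substrate. That can mislead when detection depends on the amount of protein, since settled cells probably need very little. On a western, these very cultures could look negative while assimilating nitrate, and I would have to starve them, restore nitrate in the light and sample within hours.

But my signal comes from genomic DNA. The enzyme may well be scarce tomorrow, and the gene will be there regardless. No feeding schedule could change which strains carry it. I'll pellet the maintenance cultures, extract the DNA and run the PCR with its ordinary controls.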